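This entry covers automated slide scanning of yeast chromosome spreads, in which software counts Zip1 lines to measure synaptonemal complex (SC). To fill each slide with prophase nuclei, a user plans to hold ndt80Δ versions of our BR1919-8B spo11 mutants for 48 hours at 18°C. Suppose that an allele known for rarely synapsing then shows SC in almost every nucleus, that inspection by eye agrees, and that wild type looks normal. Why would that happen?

Under these conditions, arrest itself restores synapsis in some severe spo11 hypomorphs, however the slides are read. Breaks probably keep forming during the longer prophase, although existing breaks may instead gain time to engage the homolog. Wild type gives no warning because it synapses fully anyway. In practice some alleles barely respond, so equal arrest can distort their spacing and possibly their order.

1. Scan isogenic NDT80 diploids, so that prophase is not artificially extended. This is the most important step.
2. Sporulate them all at 18°C, because many alleles are cold sensitive.
3. Spread at 30 hours, when SC is near its peak.
4. Add a Red1 channel and accept only positive nuclei, which roughly matches stages.
5. Classify at least 100 per strain by one rule, so that scores are comparable. Zero or one Zip1 line means no SC, two or more means partial SC, and lines throughout means full SC.

Although nobody has compared the ranking accuracy of the two approaches, this one leaves prophase unextended. Report these scans as normal synapsis, and list arrested results separately.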